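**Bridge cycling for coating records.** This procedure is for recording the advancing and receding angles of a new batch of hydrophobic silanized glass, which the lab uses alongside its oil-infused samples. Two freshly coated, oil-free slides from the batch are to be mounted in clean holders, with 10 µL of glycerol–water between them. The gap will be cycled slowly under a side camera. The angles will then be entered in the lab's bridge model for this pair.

1. Confirm which surfaces face each other. When one is oil-infused, oil can cross the bridge, widen the angle range on the glass and remove its plateaus. Here both slides are oil-free, so there is nothing to cross and ordinary dry angles apply.
2. Level the slides and calibrate the image, because tilt and scale errors distort the measured geometry.
3. Dispense the drop with a clean tip and form the bridge, so that only the test liquid touches the coating.
4. Close the gap slowly until the contact line moves outward. Read the steady angle during this motion as the advancing angle. Slow travel keeps viscous effects small.
5. Open the gap until the line moves inward, and read that plateau as the receding angle. Readings from a stationary edge can lie anywhere between the two limits.
6. Repeat at several fresh positions to estimate the scatter across the coating.
7. Enter the mean dry angles in the model. Keep each edge pinned between those limits and let it slide when it reaches one.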